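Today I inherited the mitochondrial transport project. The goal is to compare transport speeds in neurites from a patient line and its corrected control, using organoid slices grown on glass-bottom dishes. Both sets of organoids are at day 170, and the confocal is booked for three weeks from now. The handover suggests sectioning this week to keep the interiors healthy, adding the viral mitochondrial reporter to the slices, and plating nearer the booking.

Slicing early is the customary way to protect the interior, but it would leave my tissue floating for about two weeks. Even a few days of that can prevent attachment to glass, and then I would have no outgrowing neurites in which to track mitochondria. I can better afford some necrosis, since the core generally drops out and the remaining ring still sprouts.

I will therefore keep both lines whole and cut and plate in a single session, five days before imaging. The reporter goes onto intact organoids 48 hours before that session.

The dishes get 0.1 mg/mL poly-D-lysine overnight, followed by rinsing and drying. On the day, I will apply Matrigel for an hour at 37°C and rinse. I will cut 250 µm sections, give them only 1–3 hours to recover, and plate those with healthy rims, holes included.

Afterwards I need a neuronal stain, because astrocytic processes could contaminate my speeds. No safe holding time is established, so if the booking moves, the cutting date moves too.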